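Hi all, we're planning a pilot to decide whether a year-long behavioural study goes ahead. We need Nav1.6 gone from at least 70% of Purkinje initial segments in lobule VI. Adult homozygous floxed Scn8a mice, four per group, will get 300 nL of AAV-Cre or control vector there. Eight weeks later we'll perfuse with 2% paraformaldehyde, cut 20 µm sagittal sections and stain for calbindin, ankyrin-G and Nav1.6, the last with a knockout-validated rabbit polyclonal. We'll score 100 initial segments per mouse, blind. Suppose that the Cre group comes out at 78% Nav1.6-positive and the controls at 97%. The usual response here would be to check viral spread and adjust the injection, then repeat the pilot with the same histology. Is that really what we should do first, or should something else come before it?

A fall from 97% to 78% means that only about a fifth of normally positive initial segments have become negative, whereas the study needs no more than 30% to remain positive. Limited spread from 300 nL could easily explain that. However, the antibody detects protein regardless of when it was made, and nothing in the panel identifies cells that received Cre.

Cross-reaction with another sodium channel is unlikely given the knockout validation. Fixation can mask the epitope, but that would create false negatives, and the controls stain well. Basket cell axons wrap the Purkinje initial segment, but they are unlikely to mimic a dense line of Nav1.6 coinciding with ankyrin-G. Death of transduced cells would enrich for positive survivors, although loss on the necessary scale should leave obvious gaps in the calbindin staining.

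Channel made before recombination is harder to dismiss. Nav1.6 is anchored in a very stable scaffold, and its clearance rate in these adult cells has not been established. Eight weeks may be enough, but a segment retaining a modest fraction of its channels could still be scored positive. The negative segments show that loss can occur, yet they might simply be the first to cross the detection threshold. Poor coverage and good coverage with slow clearance could therefore both give 78%, and mapping spread alone would not show whether infected cells lose the protein.

The first step should be to stain spare sections from the existing mice for Cre, calbindin, ankyrin-G and Nav1.6. Nav1.6 intensity should be measured in segments traced to Cre-positive somata and compared with Cre-negative neighbours and control tissue. If Cre-positive cells are few but lack the channel, adjusting the injection is justified. If they are plentiful and dimly positive, a longer interval is indicated, while undiminished staining would put recombination itself in question. Persistent protein is only a risk, but confidence is high that this comparison should precede any new injections.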